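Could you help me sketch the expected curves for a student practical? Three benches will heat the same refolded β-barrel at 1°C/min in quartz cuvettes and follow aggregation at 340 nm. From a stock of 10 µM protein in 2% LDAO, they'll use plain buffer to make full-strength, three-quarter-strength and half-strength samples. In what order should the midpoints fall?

Diluting a mixture thins out everything in it, including any component that protects the rest. The outcome then reflects two competing changes, and can run opposite to what you'd predict from the ingredient you have in mind.

Your students will be diluting LDAO along with the barrel. Less protein alone would delay aggregation, but for a barrel in LDAO losing detergent can matter more, possibly because even a large surplus of micelles helps separate unfolding molecules. Sketch the half-strength midpoint lowest and the full-strength one highest, with roughly even spacing and no promised gap. Given only those curves, the class might decide that protein protects itself against aggregation.

What they should learn is that a constant detergent-to-protein ratio doesn't hold the midpoint constant: raising both concentrations can raise it. Keep your dilutions as a fixed-ratio series, and separately refold a second set at 5, 10 and 25 µM protein, all in 1% LDAO. There the midpoint should fall as protein rises. Check beforehand for oligomers, which can form below about 8,500 detergent molecules per protein. Use detergent-matched blanks and the same heating rate throughout, and have the students plot both series against protein concentration on one graph.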